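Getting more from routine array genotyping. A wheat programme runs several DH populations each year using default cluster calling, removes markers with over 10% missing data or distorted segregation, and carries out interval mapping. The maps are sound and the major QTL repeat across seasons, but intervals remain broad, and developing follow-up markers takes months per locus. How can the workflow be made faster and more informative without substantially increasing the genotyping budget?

The biggest gain is likely to come from reanalysing the data already collected. Default calling and those filters discard useful wheat markers: homoeologous signal compresses clusters, missing calls can represent deletions, and distortion often marks introgressions. Recall the raw intensities by population, score reproducible nulls as alleles, and keep distorted markers when their neighbours agree.

Next, anchor the markers to Chinese Spring RefSeq v2.1 and analyse populations and seasons jointly, using something like statgenMPP for connected crosses. Fit Rht, Ppd and Vrn genotypes as covariates where relevant. Interval width in DH populations is mostly limited by recombination, so pooling families that segregate for the same QTL helps more than adding markers.

To shorten marker development, characterise the parents once. Match their array haplotypes to sequenced cultivars, check public resequencing data, and sequence only heavily used parents that lack a good match. For each locus, look for existing KASP assays in CerealsDB, then put six to ten further SNPs through PolyMarker and order them together, expecting some to fail. One plate containing parents, known DH lines and a parental DNA mix to mimic heterozygotes should identify the good ones, bringing turnaround down to weeks.

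For loci that need finer resolution, screen 500 to 1,000 F2 seeds with two flanking assays and phenotype only the recombinants' fixed progeny. A 5 cM interval yields roughly 50 recombinants per 500 plants. Moving routine DH genotyping to a cheaper panel of a few thousand markers can help pay for this.

I'd pilot the approach on one repeatable QTL, starting with the cluster plots of discarded markers under the peak. A run of adjacent markers failing in one parent and the same lines suggests a deletion or introgression, which could itself underlie the QTL. A few markers segregating cleanly 1:1 within that run don't rule out a loss, because their probes may be reading a homoeologue. Before ordering subgenome-specific assays there, Sanger sequence both parents with shared primers flanking bases that distinguish the homoeologues. If one copy's peaks are missing in one parent, it has probably lost that copy, and assays targeting it would give no signal.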